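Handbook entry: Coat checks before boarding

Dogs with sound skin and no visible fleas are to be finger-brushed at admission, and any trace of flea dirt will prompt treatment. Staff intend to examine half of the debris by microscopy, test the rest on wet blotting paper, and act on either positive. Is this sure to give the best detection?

No. Halving reduces each test's chance of finding a trace, so it may not beat testing everything one way.

1. Keep the paper test, because it reads positive more often than microscopy, mainly with light contamination.
2. Mark crusts and dark red, round or comma-shaped particles on the dry paper at ×40, because bloody crusts can also produce halos.
3. Add three drops of sterile water, dry for ten minutes and match reddish halos to the marks.
4. If the extra halos come from those particles, try the split first, since either half alone can be positive.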